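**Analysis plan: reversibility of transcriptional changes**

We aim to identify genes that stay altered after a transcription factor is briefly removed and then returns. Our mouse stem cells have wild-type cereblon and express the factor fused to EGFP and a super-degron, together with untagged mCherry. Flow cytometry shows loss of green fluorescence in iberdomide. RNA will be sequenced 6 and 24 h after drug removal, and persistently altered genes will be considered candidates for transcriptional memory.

The natural first choice would be 1 μM iberdomide, two washes and a fluorescence check at 3 h. However, after 0.1–1 μM, tagged EGFP rises at that check and drops again by 6 h despite the extra wash. Genes responding to renewed loss of the factor could then be mislabeled as memory.

We will therefore settle the dose before sequencing. We will start at 10 nM for 6 h, which depletes tagged EGFP nearly as rapidly and permits about 70% of baseline by 3 h, sustained at 24 h. Our fusion may behave differently, so 1, 3 and 30 nM will also go through washout, with washed vehicle and continuous-treatment controls.

Cytometry will precede treatment and follow washout at 0, 3, 6 and 24 h. Abundance will be (EGFP − background)/mCherry, from geometric means of mCherry-positive cells, relative to vehicle. We will sequence at the lowest sufficiently depleting dose whose 6 and 24 h values stay near or above its 3 h value. Persistent changes will be reported beside measured abundance, since incomplete restoration could also explain them.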